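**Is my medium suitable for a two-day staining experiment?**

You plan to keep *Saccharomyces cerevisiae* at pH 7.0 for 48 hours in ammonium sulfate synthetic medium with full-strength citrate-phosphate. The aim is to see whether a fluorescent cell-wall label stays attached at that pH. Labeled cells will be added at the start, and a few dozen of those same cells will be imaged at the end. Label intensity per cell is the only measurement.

The only cells being scored are already present at the start, so lag, growth rate and yield do not enter the result.

When growth matters, strong buffer at pH 7 is a problem, because even 35 mM citrate-phosphate causes a long lag. Such experiments call for one-tenth-strength buffer with 2.5 g/L each of ammonium sulfate and urea, at the price of up to half a unit of drift.

You need only a fixed pH, and full-strength citrate-phosphate holds ammonium medium steady for two days. Keep the medium as planned and proceed with the staining.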